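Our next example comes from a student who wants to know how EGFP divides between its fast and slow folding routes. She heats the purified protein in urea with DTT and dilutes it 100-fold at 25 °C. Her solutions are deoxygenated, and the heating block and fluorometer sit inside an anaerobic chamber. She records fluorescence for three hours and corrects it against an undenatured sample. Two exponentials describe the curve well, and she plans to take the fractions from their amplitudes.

Can she go ahead? In aerated buffer, we would pause here. Purified GFP can apparently include immature molecules that refold and then form their chromophores, adding a slow rise that is easily counted as folding. But that chemistry needs oxygen, and she is working anaerobically with deoxygenated solutions. Any immature molecules stay dark, so her signal comes from chromophores that were already complete. Her plan is therefore right. She fits F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] and reports A1/(A1 + A2) as the fast fraction and A2/(A1 + A2) as the slow one.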